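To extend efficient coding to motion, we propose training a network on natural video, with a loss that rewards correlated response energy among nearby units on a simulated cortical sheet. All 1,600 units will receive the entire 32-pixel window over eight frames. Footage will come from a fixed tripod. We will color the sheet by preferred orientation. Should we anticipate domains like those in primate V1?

Colleague's review. Camera shake might ordinarily contaminate the tuning, but the tripod deals with it.

My reservation is that proximity here is earned by responding alike, with no requirement that the sheet as a whole follow the input's geometry. A rule of that kind can gather like with like while letting dissimilar groups claim identical parts of the input.

Your sheet may thus hold distinct orientation domains that all watch the same region of the video. Calling them primate-like would presume a retinotopy that you haven't demonstrated. Static topographic ICA gives domains on its grid and salt-and-pepper in visual space. I suspect that you will see both too, although training on motion could change the outcome.

State your prediction for the visual-space map, and test it there. Fit a Gabor to each filter's strongest frame, keep the good fits, and plot orientation at the fitted centers without smoothing. Form four, five and six orientation classes, and bin each into about as many cells as it has units. Compare its Kullback–Leibler divergence from uniform occupancy with 10,000 random sets of that size. Commit to treating typical or low values as evidence against primate-like domains, and to checking high values by reassigning orientations randomly among the fixed centers.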